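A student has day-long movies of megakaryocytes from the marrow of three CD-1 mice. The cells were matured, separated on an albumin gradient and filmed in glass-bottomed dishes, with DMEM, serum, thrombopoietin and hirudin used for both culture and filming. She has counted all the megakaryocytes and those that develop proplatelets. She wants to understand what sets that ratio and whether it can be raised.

Since extension occurs almost solely in G1, the ratio is approximately m × g × p. Here m is the mature fraction, g is the share of those in G1, and p is their chance of extending within 24 hours.

Building m requires endomitosis, so grow cells in serum. Continued cycling, however, apparently lowers g. Therefore, wash immediately after enrichment and film in warm, serum-free DMEM, where marrow cells no longer need their customary hirudin.

Not every laboratory sees a gain. Test this prediction against serum using three split preparations, tracking survival and absolute counts.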